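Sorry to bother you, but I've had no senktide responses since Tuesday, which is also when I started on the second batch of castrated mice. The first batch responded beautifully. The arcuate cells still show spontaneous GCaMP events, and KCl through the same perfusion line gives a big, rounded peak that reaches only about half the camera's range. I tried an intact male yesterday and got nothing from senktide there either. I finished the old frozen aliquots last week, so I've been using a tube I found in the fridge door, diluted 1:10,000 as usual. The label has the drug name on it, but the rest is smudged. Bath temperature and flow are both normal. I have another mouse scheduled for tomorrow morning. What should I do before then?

Stop using the fridge tube and get fresh senktide, because that tube is by far the likeliest cause. It may be a more dilute stock or a working solution, so that 1:10,000 leaves almost nothing, or it may have degraded. Spontaneous events and an unsaturated KCl response show that the cells, imaging and perfusion work, and the failure in an intact male argues against the new castrates being responsible.

Today, find powder or borrow a frozen aliquot that has worked recently. Match your old stock's concentration and solvent. A typical choice is 1 mM, which gives 100 nM at your dilution, using the molecular weight and solubility guidance supplied with that batch. Spin the vial before opening it, then freeze single-use aliquots of 10 to 20 µl at −20 °C or below, with concentration and date on solvent-proof labels.

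Tomorrow, dilute into ACSF just before use and test the first slice at your usual concentration, finishing with KCl. If the response is back, carry on. To confirm the cause, give a spare slice the fridge solution first, wash, then apply the fresh one. That order matters because a real senktide response can be prolonged and can blunt the next.

If fresh stock also fails, try 500 nM to 1 µM on a new slice, and afterward run dye from the actual drug reservoir to check any valve or branch that KCl doesn't share. Then recheck the dilution arithmetic and remake the ACSF.

If you can't get trustworthy senktide by morning, postpone the mouse, unless its time after castration is fixed and spontaneous activity alone is worth collecting. Neurokinin B can check the receptor response, but it won't replace senktide in your dataset, and neither will a stronger dose from the mystery tube.

Flag every recording made with that tube so those cells aren't counted as nonresponders. Their pre-drug baselines should still be usable.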